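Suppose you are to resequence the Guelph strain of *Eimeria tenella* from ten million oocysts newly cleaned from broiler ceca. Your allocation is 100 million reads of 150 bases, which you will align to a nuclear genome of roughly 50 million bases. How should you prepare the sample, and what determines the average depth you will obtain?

Before extracting, store the oocysts for about five weeks in agitated 2% w/v potassium dichromate at 21 °C. The reason follows from how reads are drawn.

A shotgun library samples whatever DNA was extracted. For N reads of length L, a genome of size G and a fraction f of reads mapping to that genome,

depth = N × L × f ÷ G.

Your allocation therefore gives about 300 × f. Total DNA yield appears nowhere in this expression, so a rich extract from fresh oocysts can still give poor coverage.

With N, L and G fixed, only f can improve, and it rises during storage. Just after sporulation it can be around a tenth of its five-week value. Matching the later depth would then take about ten times as many reads.

The equation cannot say why f keeps climbing. Decay of foreign DNA would raise it, as would easier oocyst breakage, and whether better cleaning or lysis could replace storage is unresolved. Complete the hold, wash, bead-beat and extract, then use your whole allocation, allowing for f to stay below one-half.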